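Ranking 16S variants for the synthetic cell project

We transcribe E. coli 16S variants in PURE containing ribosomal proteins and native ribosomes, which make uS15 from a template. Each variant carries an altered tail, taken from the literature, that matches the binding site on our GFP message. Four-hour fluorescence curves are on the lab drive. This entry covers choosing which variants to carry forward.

1. Before ranking, give native ribosomes this reporter and, separately, one with a normal Shine–Dalgarno (SD) site. Divide the first output by the second. This leak varies between labs, from undetectable to roughly 10%, so measure ours. New subunits are weak, and leak can make dead variants look active.

2. If it leaks, try complementing both the standard strong SD and the 16S anti-SD, preserving antiparallel pairing and start-codon spacing. The reporter then resembles the native anti-SD and should pair poorly with it. Leak can fall to background, around 2%, but retest it.

3. Divide engineered-subunit output by native output on each candidate. Favor a high ratio and low leak over brightness. New subunits may read other messages, since detection requires only that native ones ignore GFP.

4. Supply purified bS1, which the complemented pair needs, and limit native 30S to 0.03 µM to reduce background.

5. Express uS15 from a normal SD for two hours before transcribing 16S, because it binds early.

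6. Rank variants only once omitting the 16S template gives background fluorescence.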